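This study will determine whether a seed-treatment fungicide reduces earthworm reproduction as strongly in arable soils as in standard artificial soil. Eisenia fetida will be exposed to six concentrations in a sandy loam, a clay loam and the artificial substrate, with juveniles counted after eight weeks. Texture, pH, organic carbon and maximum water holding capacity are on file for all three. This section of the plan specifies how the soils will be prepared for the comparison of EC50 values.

Soils will be compared at equal matric potential. The guideline's 40–60% of capacity suits artificial soil, but even 60% can leave fine soil near −1,600 hPa, where drought suppresses breeding. We will measure each soil's water retention curve at test packing and adopt the artificial soil's potential at 55% of capacity, about −40 hPa (pF 1.6). Volumetric water content there, multiplied by water density and divided by dry bulk density, gives each gravimetric target. Natural soils may need 65–80% of capacity. Because this target is not a proven optimum, we will compare control reproduction before comparing EC50 values.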